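Anyone imaging zebrafish hearts would assume that a larger patch of pacemaker reporter means more pacemaker cells. In a particular double mutant, though, much of the patch consists of cells from the heart's outer layer, which also express the reporter. The true pacemaker is missing.

A comparable error affects Arctic surveys of the diatom Pseudo-nitzschia. Its supposedly exclusive primers amplify another cold-water genus as well, adding a false species and shrinking every real species' share. Sampling more water merely reproduces the bias.

In each, a marker meets a population that its validation overlooked. Keep this in mind for the exercise.

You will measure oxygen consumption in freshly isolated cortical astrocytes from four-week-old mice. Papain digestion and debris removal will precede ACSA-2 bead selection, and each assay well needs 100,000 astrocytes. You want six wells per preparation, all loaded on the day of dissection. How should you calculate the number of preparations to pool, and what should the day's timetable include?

Solution. The tempting calculation treats every eluted cell as an astrocyte, just as every glowing cell was scored as pacemaker and every peak as the target genus. Here the overlooked population is O4-positive oligodendroglia, which probably bind because some carry the ACSA-2 antigen. They can form a third of the eluate, leaving about 60% astrocytes. A nominal 100,000 would then hold 60,000, and the other cells' respiration would be counted with theirs. Loading extra cells would not help, and a well's oxygen reading cannot be divided up afterwards as images or peaks can.

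Timetable an O4 depletion before ACSA-2 labelling. Allow 15 minutes with anti-O4 beads in the cold, a wash with a 10-minute spin, a column run and another spin to recover the flow-through, or roughly an extra hour. Budget provisionally for 85% astrocytes and 6% O4-positive cells. Six wells then require about 700,000 eluted cells, plus an aliquot for staining. Since these purities rest on little evidence, measure purity and yield in a depleted pilot, and calculate the amount of tissue from that yield.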